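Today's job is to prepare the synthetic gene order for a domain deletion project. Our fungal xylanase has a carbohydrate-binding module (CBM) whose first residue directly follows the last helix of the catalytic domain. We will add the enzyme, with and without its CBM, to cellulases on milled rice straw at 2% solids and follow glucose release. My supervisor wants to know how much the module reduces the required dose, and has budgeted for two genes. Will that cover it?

A xylanase on dilute straw makes me think about what the deletion leaves behind. Where a glycosylated linker joins the domains, removing only the CBM can yield a protein that performs worse than the bare catalytic domain, which makes the module look better. The picture varies between labs, so with that architecture I would order both truncations and check them on our straw.

Our module, though, starts right where the catalytic domain ends. There is no linker to leave behind, and deleting the CBM already gives the bare domain. A third gene would just encode the same protein again.

The ordinary comparison is therefore right. I'll express both forms in one host, confirm that the assay runs well below their melting temperatures, and titrate them by moles into constant cellulase, in replicate. The deletion's dose divided by the intact enzyme's dose at equal glucose release, with errors at several yields, is the figure my supervisor wants. I'll order the two genes.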